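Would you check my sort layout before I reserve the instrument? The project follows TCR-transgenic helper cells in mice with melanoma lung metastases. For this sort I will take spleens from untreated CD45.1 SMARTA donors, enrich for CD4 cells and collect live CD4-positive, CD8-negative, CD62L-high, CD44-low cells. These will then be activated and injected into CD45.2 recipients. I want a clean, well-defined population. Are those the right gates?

Yes, those gates suit the job. Selecting on CD4 causes trouble when donors are recovered from tumour-bearing hosts: in cyclophosphamide-treated mice with lung melanoma, many transferred SMARTA cells are CD4-negative a week on. You are sorting naive spleen cells to make a CD4-positive starting population, so excluding negative cells is exactly what you want.

1. Make a spleen suspension and carry out your usual CD4 enrichment.
2. Gate live singlets, select CD4-positive, CD8-negative cells, and collect the CD62L-high, CD44-low fraction.
3. Rerun a little of the sorted material to measure purity, and confirm expression of the transgenic receptor.
4. Activate the cells as planned, then record purity and CD4 staining again just before injection.

Putting CD45.1 first would gain you nothing at this stage, because the other leukocytes in a donor spleen carry it too. It becomes the defining marker when you harvest the recipients, where CD4 should be examined only within the donor gate. For this sort, reserve the instrument and use your layout unchanged.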